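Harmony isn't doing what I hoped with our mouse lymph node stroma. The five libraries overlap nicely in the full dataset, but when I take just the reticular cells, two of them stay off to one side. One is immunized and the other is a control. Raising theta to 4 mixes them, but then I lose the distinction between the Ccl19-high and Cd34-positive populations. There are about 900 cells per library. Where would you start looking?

Start with what those two libraries share at the bench, such as digestion day, enzyme lot, node site or mouse sex. With one immunized and one control, treatment is an unlikely explanation. I'd go back to theta 2, since losing the Ccl19 and Cd34 distinction means you are overcorrecting.

First make sure you reran variable gene selection, scaling, PCA and Harmony on the subset, because the full embedding mostly describes differences between lineages. Then compare the two libraries with the other three, separately within Ccl19-high and Cd34-positive cells. Genes that shift in both populations point to a sample-wide effect.

- Digestion stress or lower quality is likeliest. Look for Fos, Jun, Atf3 and heat shock genes, or low UMI counts and high mitochondrial fractions. Remove damaged cells and drop stress genes from the variable list.
- Lymphocyte contamination shows up as Ptprc, Cd79a, Cd3e or immunoglobulin transcripts. Use SoupX if it is diffuse and scDblFinder if it is concentrated in a few cells.
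- A sex difference shows up as Xist against Ddx3y and Eif2s3y, which you can exclude before PCA.
- Library artifacts can show up as Cmss1, Cdk8, Gm42418 or Malat1, even after SoupX. Check your endothelial cells too, since a few unrelated genes shifting the same way across lineages are probably technical. Drop them from the variable list and see whether the offset shrinks.
- Composition may really differ if few genes change within each population. Node site and digestion completeness affect which subsets you recover, and that difference should be left uncorrected.

For the rerun, pick about 1,500 to 2,000 genes that are variable across several libraries, use 15 to 20 PCs, and correct on library alone. With only a fraction of 900 cells per library, later PCs are likely to be noisy. Judge success by whether Ccl19 and Ccl21a cells stay distinct from Cd34 and Pi16 cells in every library, even if the UMAP remains a little offset.

If that fails, try Seurat's more conservative RPCA integration, lowering k.weight for small samples, or annotate each library separately and match the labels. You don't need perfect mixing to test immunization, which should use pseudobulk raw counts per library, with preparation batch as a covariate if you identify one.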